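To switch off a gene in young bottle gourd plants, researchers soak germinated seeds for a day in bacteria carrying a silencing construct. Success climbs with bacterial density at first, then drops steeply by the density usual for leaves. Overload may stress the seedlings, though this is unproven.

To obtain gas-exchanging lung cells, researchers give cultured organoids an inhibitor and withdraw their growth signals. Markers are strong, but for unexplained reasons the tissue can become unhealthy and hard to separate. Keeping the growth signals suits live-cell work better. Both methods reward restraint when judged by what can actually be used.

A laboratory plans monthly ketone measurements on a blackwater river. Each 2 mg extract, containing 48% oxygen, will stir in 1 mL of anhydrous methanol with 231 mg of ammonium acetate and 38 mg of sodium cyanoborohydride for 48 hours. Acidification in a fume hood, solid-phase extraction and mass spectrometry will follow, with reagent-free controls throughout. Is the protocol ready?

The reagents vastly outweigh the sample, and no intermediate setting is included. Such plans presume a plateau where there may be a hill. This dose is the counterpart of the dense soak and the stripped medium, with labeled molecules as the usable yield. The series would probably understate ketones every month, and the controls would not reveal it.

Each extract contains 2 × 0.48 ÷ 16 = 0.06 mmol of oxygen, making the dose 50 equivalents of ammonium and 10 of hydride. In river material this gives roughly half the nitrogen-containing signal obtained at 10/2. That figure is particular to this reaction, and its cause is unknown.

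Revise the protocol to 46 mg of ammonium acetate, followed after 30 minutes by 7.5 mg of cyanoborohydride. Before the first month, test one-fifth and five times those amounts too, and fix the dose where nitrogen-containing signal and extracted nitrogen both peak. Extending the reaction to a week improves conversion, but lowers carbon recovery from about three-quarters to three-fifths.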